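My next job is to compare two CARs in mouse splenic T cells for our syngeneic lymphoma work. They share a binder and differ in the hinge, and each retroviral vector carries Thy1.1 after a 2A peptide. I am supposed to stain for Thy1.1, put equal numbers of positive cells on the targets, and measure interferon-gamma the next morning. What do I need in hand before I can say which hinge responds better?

I need to see both CAR proteins, because Thy1.1 only tells me which cells were transduced. In retrovirally transduced primary human T cells, one CD8-hinge CAR linked to P2A-CD34 is poorly expressed despite good CD34 staining, although it works without that cassette. Matching on the marker would make such a loss look like a bad hinge.

Before plating, I will blot my exact constructs with an antibody that recognizes their CD3ζ domain, using equal protein, similar Thy1.1-positive fractions and an untransduced lane. The CAR runs above the cells' own CD3ζ. If one CAR band is missing or much weaker, I will compare both designs without the marker cassette.

Can I count on this working? I can rely on the blot to show total CAR protein if the antibody's epitope is present. Recovery without the cassette is known for that one CAR in human cells, so in my mouse vectors it is something to try and confirm on another blot. I will schedule the coculture for whichever format gives me comparable CAR bands.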